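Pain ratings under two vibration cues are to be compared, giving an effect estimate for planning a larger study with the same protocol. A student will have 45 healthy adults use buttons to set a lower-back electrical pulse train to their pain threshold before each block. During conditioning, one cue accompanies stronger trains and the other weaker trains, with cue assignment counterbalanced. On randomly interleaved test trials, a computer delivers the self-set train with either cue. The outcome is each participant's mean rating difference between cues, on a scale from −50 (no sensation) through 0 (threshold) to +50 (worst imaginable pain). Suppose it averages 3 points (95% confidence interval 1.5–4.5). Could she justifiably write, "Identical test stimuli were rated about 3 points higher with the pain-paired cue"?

The outcome is a within-person difference in reported sensation, so I need to see whether anything besides the cue's pairing could produce it.

I start with "identical". Participants set their own trains and reset them before each block, so intensity varies between people and blocks. Within a block, however, the computer delivers the same train with either cue. Random interleaving means that habituation, electrode drift and carryover from the preceding trial should not systematically favour one cue. The word holds for the comparison being made.

Vibration can itself mask or alter pain, and one cue might do so more than the other. Counterbalancing separates that from the pairing. With 45 people, a split of 23 and 22 leaves only one forty-fifth of any such difference in the mean, which is negligible here.

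Could the scale distort the result? Test trains sit near threshold, far from either end, so floor and ceiling effects should not matter. Ratings may straddle zero, mixing nonpainful and painful sensations, which would complicate a claim of three points more pain. Her sentence says only that the stimuli were rated higher.

Participants might also recognize the pairing and shift their answers without feeling anything different. That would matter for a claim about perception or nociception, but a shifted answer is still a shifted rating. The larger study will use the same protocol, so this is the quantity she needs for planning.

Finally, the interval of 1.5 to 4.5 excludes zero and is based on one difference per participant, so repeated trials have not inflated the sample size. The effect is small, and she claims no clinical importance for it.

I am satisfied that she can run the study as planned and, given that result, write the sentence as it stands with its confidence interval.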